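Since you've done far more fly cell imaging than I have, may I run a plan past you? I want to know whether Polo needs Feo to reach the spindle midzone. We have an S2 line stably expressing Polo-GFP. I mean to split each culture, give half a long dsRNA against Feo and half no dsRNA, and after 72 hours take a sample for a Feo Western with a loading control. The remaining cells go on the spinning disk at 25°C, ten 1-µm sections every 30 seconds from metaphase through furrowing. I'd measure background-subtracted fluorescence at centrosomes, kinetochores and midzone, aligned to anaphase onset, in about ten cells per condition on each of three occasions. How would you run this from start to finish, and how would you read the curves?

Soaking cells in long dsRNA relies on spontaneous uptake, the absence of an interferon response and enough time for existing protein to disappear. The method was developed in S2 cells, and the Western checks depletion at 72 hours. Long dsRNA can also silence genes sharing roughly 19 or more bases. To mislead here, however, an accidental target would have to remove midzone Polo while sparing its other sites. That is unlikely with a sequence screened for matches and repeats, and a second, non-overlapping dsRNA is a cheap confirmation.

Feo also bundles midzone microtubules, so Polo could disappear because its platform has gone. That would require near-complete loss of the central spindle, whereas thinner, less organized bundles are more likely. Staining a parallel sample for tubulin and Pavarotti will show what remains and how directly the dependence can be interpreted.

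In practice, treat log-phase cells with roughly 15 µg of dsRNA per million cells for an hour without serum, then restore serum, handling controls identically. At 72 hours, take the Western sample and settle the rest on glass, avoiding concanavalin A, which impedes furrowing. Choose bipolar metaphase cells with similar GFP levels and image with fixed, gentle settings. Set time zero at sister kinetochore separation, measure fixed-size regions in summed sections, subtract nearby cytoplasm, and normalize to each cell's metaphase signal. Include cells whose furrows later fail.

The plan should answer the question. Controls should show persistent centrosomal Polo, kinetochore signal declining through anaphase, and midzone signal rising within a few minutes. After Feo depletion, the likeliest result is a flat or much reduced midzone curve with the other two largely unchanged, meaning that Polo needs Feo for midzone recruitment, though not necessarily through direct binding. Loss at all three sites would suggest an expression or imaging problem, while normal recruitment despite strong depletion would argue against a requirement.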